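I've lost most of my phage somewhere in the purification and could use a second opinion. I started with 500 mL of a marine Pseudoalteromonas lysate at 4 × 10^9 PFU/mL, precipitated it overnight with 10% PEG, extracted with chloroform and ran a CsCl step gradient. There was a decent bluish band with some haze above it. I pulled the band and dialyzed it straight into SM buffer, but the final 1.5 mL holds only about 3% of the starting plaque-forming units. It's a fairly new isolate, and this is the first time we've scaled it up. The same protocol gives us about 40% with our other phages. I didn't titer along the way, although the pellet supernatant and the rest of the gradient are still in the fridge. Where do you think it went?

My best bet is that you recovered the particles but burst them during dialysis. A decent band suggests plenty reached the gradient, and going straight from CsCl into SM is a large osmotic shock. SM may also have too little salt for a marine phage. Next time, dialyze through 3 M and then 1 M NaCl with buffer and magnesium, for an hour or two each, finishing in SM with 0.4 M NaCl and 10 to 50 mM magnesium.

Next most likely is sensitivity to CsCl itself, in which case use iodixanol, or to chloroform, in which case omit it. Some Pseudoalteromonas phages, such as PM2, contain lipid and band at lower density, so that haze could be phage, although debris or empty heads are commoner. Poor precipitation is the least likely.

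Titer the supernatant and gradient fractions first, diluting the latter gradually. You're looking for a good share of the original 2 × 10^12 PFU. If it's in the supernatant, reprecipitate with more PEG and salt. If it's nowhere, compare fresh lysate left untreated, shaken with chloroform, held in SM, and held in CsCl then diluted either abruptly or gradually. Ghosts on EM of the final prep would support bursting.

On the rerun, save 20 µL at every step. Your remaining 4 × 10^10 PFU/mL is ample to seed it.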